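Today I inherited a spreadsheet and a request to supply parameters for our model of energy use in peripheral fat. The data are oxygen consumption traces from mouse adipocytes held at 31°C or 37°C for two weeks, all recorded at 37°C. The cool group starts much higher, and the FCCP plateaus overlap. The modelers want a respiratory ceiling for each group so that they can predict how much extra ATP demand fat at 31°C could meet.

Traces like these can arise when cells that gained capacity in the cool are warmed for measurement. Their basal rate stays around two and a half times that of controls at either assay temperature, while their lead in maximal rate can disappear at 37°C. If I enter one shared ceiling, the model will predict that cool fat has almost no headroom, possibly just because of our instrument setting.

What I need is the ceiling at 31°C. I will request both culture groups measured together at 31°C and again at 37°C, with about 90 minutes of CO2-free equilibration and FCCP titrated from 1 µM in each condition. After subtracting rotenone/antimycin background and dividing by DNA, I can calculate headroom as maximal minus basal respiration. I will test whether the group difference depends on assay temperature, then give the modelers the values matching each simulated temperature.

I cannot borrow a correction factor, because the evidence is narrow and what limits the maximum is unknown. For now I will pass on the basal increase and mark capacity and reserve at 31°C as undetermined.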